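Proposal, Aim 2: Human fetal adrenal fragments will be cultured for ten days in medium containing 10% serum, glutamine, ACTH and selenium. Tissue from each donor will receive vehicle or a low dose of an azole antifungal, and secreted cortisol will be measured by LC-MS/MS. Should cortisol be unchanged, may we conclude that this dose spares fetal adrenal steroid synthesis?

Review: This design tests for inhibition while continuously stimulating the target pathway. Increased drive can compensate for a modest loss of enzyme activity, leaving output looking normal. ACTH might do so here, and an active dose would be declared harmless.

My concern comes from human fetal testis explants, where hCG can obscure androgen suppression by ketoconazole, probably through such compensation. Results there are inconsistent between groups, and for the adrenal this is only a suspicion.

The advice for testis is to omit hCG from the base medium and give it to a separate arm, since unstimulated secretion suffices. Treat ACTH likewise, after confirming that basal cortisol is quantifiable in pooled medium. First compare vehicle and drug, each with and without ACTH, within donors. Restore ACTH to the shared medium only if suppression is seen and persists in its presence.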